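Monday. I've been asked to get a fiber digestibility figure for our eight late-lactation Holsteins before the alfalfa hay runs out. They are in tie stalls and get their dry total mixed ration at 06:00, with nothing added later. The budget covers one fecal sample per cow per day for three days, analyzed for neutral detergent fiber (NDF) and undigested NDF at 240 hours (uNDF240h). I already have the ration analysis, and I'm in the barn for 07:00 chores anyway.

Chore time won't do. Fecal uNDF240h, and the digestibility calculated from it, tend to bottom out 0–4 hours after feeding and peak around 12 hours. Three early mornings would just repeat an underestimate. I'll collect at 14:00, eight hours after delivery, which should be nearer the daily mean. If I get more funding, I'll average 18:00 and the following 06:00.

Using dry matter concentrations, I'll calculate digestibility (%) as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. The timing evidence is thin, so I'd like to check against round-the-clock composites.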